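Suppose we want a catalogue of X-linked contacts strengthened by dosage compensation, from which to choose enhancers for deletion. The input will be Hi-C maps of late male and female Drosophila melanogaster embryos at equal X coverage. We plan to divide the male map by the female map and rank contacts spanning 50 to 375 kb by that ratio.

Begin with the background. Ligation records proximity, and over this range the typical signal at separation s follows log P = a + b log s. Dividing the maps gives

log(P_male / P_female) = Δa + Δb log s.

Uniformly thinning reads scales expected counts, which changes a but leaves b alone. In these embryos Δb is about 0.1, so the background ratio rises by (375/50)^0.1, or roughly 1.2-fold, across our range. The ranking will therefore favour distant contacts.

Now consider what sets b. It reflects folding, which varies with chromatin state and probably with homolog pairing. The male X is both compensated and unpaired, so one ratio cannot separate those two contributions.

It follows that we should fit b to median signals in active and inactive chromatin separately, for each sex's X and autosomes. An active-only shift directs attention to activity, while a shared shift leaves pairing possible. Subtracting a simulated pairing effect could erase real regulation.

To hold pairing constant, we need males with compensation alone disrupted. We should select enhancers whose contacts weaken in those males relative to normal males.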